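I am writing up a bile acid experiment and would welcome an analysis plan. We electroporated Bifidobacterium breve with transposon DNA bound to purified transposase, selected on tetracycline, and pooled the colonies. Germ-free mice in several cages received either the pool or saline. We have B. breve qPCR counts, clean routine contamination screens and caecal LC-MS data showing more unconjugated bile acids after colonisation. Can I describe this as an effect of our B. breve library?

Your transposon went in by electroporation of purified components, which means no second organism took part. With libraries built by mating, the E. coli donor sometimes persists through selection and joins the recipient in the mice, where recipient-specific primers overlook it. Your procedure had no live donor, so you can make the usual comparison without searching for one.

First, quantify the bile acids against calibration curves with internal standards and normalise to sample mass. Next, compare log concentrations between groups, treating cage as a random effect or analysing cage means. Control the false discovery rate across the panel, and present fold changes with confidence intervals. Show conjugated and unconjugated forms together so that readers can judge the shift between them. Include your qPCR counts and contamination screens as the record of colonisation.

If the difference holds, describe it as an effect of colonisation with the B. breve library. It would be consistent with bacterial bile salt hydrolase activity, although these measurements do not identify the responsible gene.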